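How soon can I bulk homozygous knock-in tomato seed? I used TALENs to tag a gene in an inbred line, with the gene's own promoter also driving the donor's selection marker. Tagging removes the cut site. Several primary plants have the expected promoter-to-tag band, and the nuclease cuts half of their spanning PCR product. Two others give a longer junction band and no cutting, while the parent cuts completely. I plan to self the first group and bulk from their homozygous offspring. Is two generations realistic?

**Best answer:** Yes, if the parents transmit the tag, so self your two uncut plants first. Losing both sites probably signals the strong, early cutting that yields heritable replacement, and their longer junctions may just reflect end joining on one side. Your half-cut favorites could cost you a season. Their junctions can come from recombined donor integrated elsewhere, since it carries that promoter, or from tissue that makes no gametes. Keep them as reserves. Evidence for this ranking is thin, and resistance alone proves no replacement, so genotype about twelve offspring per parent before bulking.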